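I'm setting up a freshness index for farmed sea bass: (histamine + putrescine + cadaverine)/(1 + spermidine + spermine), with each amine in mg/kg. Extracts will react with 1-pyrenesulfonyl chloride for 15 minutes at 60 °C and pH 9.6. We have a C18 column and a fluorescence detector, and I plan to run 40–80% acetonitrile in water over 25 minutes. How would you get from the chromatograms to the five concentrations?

Assign histamine first, because it will appear in three places across roughly eight minutes. All three peaks have the doubly labelled mass, so treating two as reaction debris would misidentify real analyte. Your other four amines give one peak each.

Inject each amine separately, including two levels of histamine, and run a reagent blank. Record the entire gradient at 350 nm excitation and 486 nm emission. Look for peaks that grow with histamine and are absent from the blank, and confirm [M+H]+ at m/z 640–641.

The last comes about half a minute after cadaverine. Aim for a resolution of 1.5 or better, since overlap would put area under the wrong amine.

Total histamine's three areas in every standard and extract. This gives a linear calibration, though whether it beats a single peak is an open question. Check that the peaks keep similar proportions in spiked fish, as shifting shares could bias the total.

In sea bass, expect only about 40% histamine recovery against pure standards, and about two-thirds against the fish's own spiked curve. Calculate your index from standard additions, starting with summed areas for histamine.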